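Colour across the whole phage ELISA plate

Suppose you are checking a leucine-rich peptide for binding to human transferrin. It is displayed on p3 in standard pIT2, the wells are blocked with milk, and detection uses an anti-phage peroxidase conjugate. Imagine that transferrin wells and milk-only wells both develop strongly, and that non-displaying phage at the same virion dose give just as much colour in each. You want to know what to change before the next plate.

Troubleshoot the assay in the ordinary way. A hydrophobic peptide can acquire background from being displayed on the 27-residue His/myc linker of pIT2, and moving it to three alanines is the step to take when it sticks to milk-blocked wells much more than control phage do. Here, phage displaying neither peptide nor linker give the same signal. Removing the linker cannot cure a background that is fully present without it.

Work through the following steps, keeping non-displaying phage beside the clone throughout.

1. Check detection. Run blocked wells with conjugate but no phage, and others with substrate alone. If substrate alone develops, replace it. If the conjugate produces colour without phage, titrate it down or try another lot.
2. Check blocking. Prepare fresh milk solution, fill the wells above the level that later reagents will reach, and allow the full blocking time. Dilute the phage in blocker too. Try a different blocker in parallel if the colour persists.
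3. Check washing. Add more washes with buffer containing Tween 20, empty the wells fully each time, and inspect the washer for clogged pins.
4. Check the phage dose. Make serial dilutions of both preparations, matched for virion number, and apply them to transferrin and milk-only wells. Look for a range in which the control approaches the no-phage blank.
5. Repeat the binding test under the improved conditions, using replicate wells and the same development time for all of them.

The original plate cannot tell you whether the peptide recognises transferrin, so do not discard the clone on that evidence. Leave it in standard pIT2, bring the control signal down, and judge binding from the repeat plate.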